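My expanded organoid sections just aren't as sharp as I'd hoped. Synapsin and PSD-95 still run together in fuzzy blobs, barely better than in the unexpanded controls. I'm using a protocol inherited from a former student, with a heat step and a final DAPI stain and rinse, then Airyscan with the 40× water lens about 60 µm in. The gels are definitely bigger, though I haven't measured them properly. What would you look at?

My first suspect is that the gels shrink during the DAPI step, since PBS takes a fourfold gel back to about twofold. I'd check in this order:

1. Measure expansion using landmarks or nuclear diameters against your controls. Wash in deionized water three or four times for 20 minutes, until growth stops, and image in water.
2. Compare 10 µm deep with 60 µm. If shallow is sharper, adjust the correction collar and put the tissue side against the coverslip. Poly-L-lysine on the glass prevents drift.
3. If the tissue expands less than the gel, or tears, suspect incomplete denaturation. Check the buffer's actual temperature and extend the heating.

At fourfold, side-on synapses should show two distinct bands, although face-on ones will still overlap.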